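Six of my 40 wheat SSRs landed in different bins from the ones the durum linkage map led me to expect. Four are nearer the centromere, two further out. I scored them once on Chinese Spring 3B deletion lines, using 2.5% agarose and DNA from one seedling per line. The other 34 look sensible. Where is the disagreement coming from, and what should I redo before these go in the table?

Most likely, linkage distance is misleading you: recombination is scarce near wheat centromeres, so centimorgans predict bins poorly. If marker order agrees, there may be no conflict. Otherwise, suspect these:

- A comigrating 3A or 3D product can mask a loss, shifting markers inward.
- A failed PCR mimics a deletion, shifting markers outward.
- A seedling may be off-type, especially if one line explains several shifts.
- The primers may detect a different locus in durum.

Repeat the six on three fresh seedlings per deciding line, with an internal control, Chinese Spring, nulli-3B, the 3B ditelosomics and water. Use 6% polyacrylamide or capillary separation, and BLAST the primers against the Chinese Spring reference. Table reproducible bins as observed, footnoting order conflicts, and mark any band persisting in nulli-3B as unassigned.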